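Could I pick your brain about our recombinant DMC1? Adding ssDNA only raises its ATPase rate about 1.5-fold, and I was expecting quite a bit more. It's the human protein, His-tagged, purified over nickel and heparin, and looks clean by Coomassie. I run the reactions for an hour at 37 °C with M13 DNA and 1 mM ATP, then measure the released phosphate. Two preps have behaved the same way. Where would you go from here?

I'd first convert both rates to turnover per DMC1 after subtracting a no-protein blank, since phosphate from ATP compresses the ratio. Expect around one per minute or somewhat less with ssDNA, and only a few-fold stimulation.

If the DNA-free rate is high, suspect a contaminating ATPase, which Coomassie can miss. Run Mono Q and see whether activity tracks DMC1. An A260/A280 well above 0.7 suggests carried-over nucleic acid or nucleotide, so try nuclease treatment and high-salt washes before heparin.

If the stimulated rate is low, try 2 µM DMC1 with poly(dT) at 30 µM nucleotides, titrating magnesium and KCl. Sample every 15 minutes to catch a plateau or saturated readout.

If the rates are reasonable and it makes D-loops, use the prep.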